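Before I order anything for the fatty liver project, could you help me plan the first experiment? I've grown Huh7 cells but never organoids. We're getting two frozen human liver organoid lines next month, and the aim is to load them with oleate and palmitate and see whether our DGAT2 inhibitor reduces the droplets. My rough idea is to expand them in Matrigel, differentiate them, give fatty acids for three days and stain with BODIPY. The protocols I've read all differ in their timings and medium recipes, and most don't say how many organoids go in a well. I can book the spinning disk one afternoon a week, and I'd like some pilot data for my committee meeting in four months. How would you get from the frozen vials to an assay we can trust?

Your outline is sound. I'd bank both lines, establish the fatty acid response, and only then test the inhibitor. Use the supplier's media and timings throughout, and ask now what the lines are: duct-derived organoids need roughly 10 to 14 days of differentiation, whereas hepatocyte-derived and iPSC-derived lines follow different schedules.

- Before they arrive, work out dosing, staining and analysis in Huh7. Order one lot of Matrigel, media, Y-27632, fatty acid-free BSA, BSA-complexed fatty acids and 96-well imaging plates.
- In weeks 1 to 4 after arrival, thaw into domes with 10 µM Y-27632 for the first three days. Split about 1:3 every 7 to 10 days, test for mycoplasma and freeze backups.
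- In weeks 5 to 7, seed roughly 50 to 100 similarly sized fragments per 10 µL dome, and confirm differentiation by albumin, CYP3A4 and DGAT2 expression. Try 0, 150, 300 and 600 µM total fatty acid at 2:1 oleate to palmitate for three days, with matched BSA. Choose a dose giving clear, submaximal loading without ATP loss.
- In weeks 8 to 11, run three staggered differentiations, adding five inhibitor concentrations with the fatty acids, in triplicate. Include BSA-only and loaded vehicle controls, plus a reference DGAT2 inhibitor such as PF-06424439. Add a DGAT1 inhibitor alone and in combination, because DGAT1 can mask your effect.

Fix in 4% paraformaldehyde so plates can wait for your microscope slot. Fixation loosens Matrigel, so use warm fixative and wash gently. Stain with 1 µg/mL BODIPY 493/503 and Hoechst, avoiding alcohols and Triton. Measure droplet volume per nucleus in about 20 organoids per well with fixed settings, treating each differentiation as your replicate.

This design tests prevention, so testing reversal would mean loading first and dosing afterwards. If growth is slow, concentrate on the better line. Reproducible loading and a working reference inhibitor in one line would make good committee data.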